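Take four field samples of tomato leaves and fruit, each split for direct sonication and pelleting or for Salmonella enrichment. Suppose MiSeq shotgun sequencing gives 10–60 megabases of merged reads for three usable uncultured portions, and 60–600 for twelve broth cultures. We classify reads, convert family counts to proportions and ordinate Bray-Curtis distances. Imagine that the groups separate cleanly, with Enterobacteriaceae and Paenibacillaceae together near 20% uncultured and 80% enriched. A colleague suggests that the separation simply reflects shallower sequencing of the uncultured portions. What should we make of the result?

Let's turn bases into reads. At roughly 250 bases each, our shallowest library holds about 40,000. Even if only 1,000 were classified as bacterial, a 20% share would have a sampling error of a little over one percentage point, against a gap of 60. Shallow sequencing loses rare families, but Bray-Curtis on proportions is driven by abundant ones.

We should also ask what sonication does besides dislodging bacteria. It can release tomato DNA, including chloroplast sequences, which would dilute the uncultured proportions if counted. To explain the whole gap, plant reads would need to make up about three quarters of those classified. Ordinary host filtering and a bacterial denominator remove that effect. Sonication and pelleting may also recover some bacteria better than others, but a fourfold bias is much less likely than growth of these two families, both of which thrive in rich broth.

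We should read the separation as a real shift in community composition caused by enrichment, which sequencing depth cannot plausibly explain. Subsampling every library to the same number of bacterial reads should leave the groups apart and satisfy our colleague. The broths describe what grows under Salmonella enrichment, although a rise in Enterobacteriaceae does not itself show that Salmonella is present.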